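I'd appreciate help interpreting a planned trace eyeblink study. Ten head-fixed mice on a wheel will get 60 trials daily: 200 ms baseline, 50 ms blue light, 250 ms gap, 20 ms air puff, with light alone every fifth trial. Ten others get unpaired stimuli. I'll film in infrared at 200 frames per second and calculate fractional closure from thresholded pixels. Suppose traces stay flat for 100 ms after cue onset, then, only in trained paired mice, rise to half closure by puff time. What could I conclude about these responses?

This looks like a learned, anticipatory blink. The main alternative is a startle or reflex squint to the light, perhaps sensitised by repeated puffs. But those responses typically begin within a few tens of milliseconds, whereas your traces stay flat for 100 ms, a full 20 frames. Sensitisation should also appear in the unpaired mice, which receive both stimuli. The closure precedes the puff at 300 ms, so it cannot be a reflex to that either.

You can conclude that these are associative, trace-conditioned eyelid responses, developing during the stimulus-free gap. Use the light-alone trials to measure their full amplitude and peak timing.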